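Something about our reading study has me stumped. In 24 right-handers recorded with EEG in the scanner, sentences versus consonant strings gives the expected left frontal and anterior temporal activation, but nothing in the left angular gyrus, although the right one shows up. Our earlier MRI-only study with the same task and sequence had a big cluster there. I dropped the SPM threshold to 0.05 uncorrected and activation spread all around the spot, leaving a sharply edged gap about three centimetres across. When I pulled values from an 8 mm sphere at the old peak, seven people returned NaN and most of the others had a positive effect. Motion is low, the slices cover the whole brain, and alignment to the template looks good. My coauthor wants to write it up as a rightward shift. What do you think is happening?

The gap is almost certainly missing data, so don't report a rightward shift. SPM excludes voxels below 80% of global signal, and one person's exclusion removes them from the group analysis, whatever your statistical threshold. The EEG leads or cable bundle probably dimmed the signal there.

1. Check the group and seven individual mask.nii files for the hole, then their mean EPIs for dimming beneath the cable route.
2. If usable signal remains, rerun all first levels with the masking threshold lowered from 0.8 to about 0.2 and an explicit brain mask, then rerun the group model. Alternatively, multiply each person's smoothed, normalised volumes by G/M (group mean image over their own, avoiding near-zero M) and refit, though shared dimming persists. Confirm coverage and check whether effects track dimming.
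3. If temporal SNR there is too poor, which neither fix improves, analyse the other 17 and report why.

Test any laterality claim directly, left against right, allowing for unequal signal quality. Before scanning again, try rerouting the bundle on a phantom.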